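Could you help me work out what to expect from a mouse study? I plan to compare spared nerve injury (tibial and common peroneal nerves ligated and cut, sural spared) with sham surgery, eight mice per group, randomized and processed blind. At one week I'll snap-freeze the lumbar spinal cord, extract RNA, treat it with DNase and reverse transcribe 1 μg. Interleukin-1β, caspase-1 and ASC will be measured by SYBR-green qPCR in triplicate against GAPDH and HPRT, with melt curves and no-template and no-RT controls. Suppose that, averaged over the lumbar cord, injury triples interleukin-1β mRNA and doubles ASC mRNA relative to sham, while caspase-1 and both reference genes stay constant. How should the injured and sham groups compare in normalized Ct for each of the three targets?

In qPCR, the product roughly doubles each cycle, so a sample with twice as much starting template crosses the threshold one cycle earlier. Normalized Ct (ΔCt) is the target's Ct minus the mean Ct of GAPDH and HPRT, which corrects for differences in input and reverse transcription. Because your reference genes stay constant, the injured-minus-sham difference (ΔΔCt) is the negative base-2 logarithm of the fold change, assuming efficiencies near 100%.

One might wonder whether extracting the whole lumbar cord would hide the response, since it is concentrated in the dorsal horn on the injured side. That would matter if your threefold and twofold rises were local values, but they are already averages over the tissue you will extract, so the dilution is accounted for. These transcripts are also normally measurable in cord from 1 μg of RNA, and your melt curves and negative controls will check that the signal is specific.

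**For interleukin-1β, ΔCt should be about 1.6 cycles lower in injured mice than in shams. For ASC, it should be about 1.0 cycle lower. For caspase-1, it should be the same in both groups, apart from sampling noise.** For example, a sham interleukin-1β ΔCt of 10.0 would become about 8.4 after injury. Converting with 2^−ΔΔCt returns fold changes of 3, 2 and 1.

Shifts of this size should be visible with eight mice per group. If the standard deviation between animals is roughly 0.5 cycle, the standard error of the group difference is about 0.25 cycle, which makes the ASC shift about four standard errors and the interleukin-1β shift about six. Average the triplicates for each mouse, run the statistics on the eight ΔCt values per group, and convert to fold changes for presentation.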